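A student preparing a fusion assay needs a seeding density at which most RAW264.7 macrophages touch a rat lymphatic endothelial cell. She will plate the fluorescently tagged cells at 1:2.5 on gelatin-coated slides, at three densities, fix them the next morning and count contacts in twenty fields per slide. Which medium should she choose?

The natural choice is a nourishing one, and generous conditions can conceal behaviour that cells show only under pressure. Indeed, these partners form very few hybrids over five days in serum-rich medium, perhaps for lack of a stress signal.

Such concealment requires that the measured behaviour depend on the missing pressure. Her slides, however, will be fixed after one night, and she is scoring where cells have settled. This is the attachment stage, for which serum works well and is used even in the full fusion assay.

Ordinary serum-containing medium is therefore right. She should coat the slides with 0.2% gelatin, seed in DMEM with 5% fetal bovine serum, and choose a density at which most macrophages have an endothelial neighbour by morning.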